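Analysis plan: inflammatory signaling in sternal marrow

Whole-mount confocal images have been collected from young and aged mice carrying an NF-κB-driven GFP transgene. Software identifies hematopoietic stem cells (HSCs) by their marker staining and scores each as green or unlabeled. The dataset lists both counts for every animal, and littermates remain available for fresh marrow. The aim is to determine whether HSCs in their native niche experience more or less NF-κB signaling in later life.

An image counts an activated HSC only while it is both bright enough to detect and still carrying stem cell markers. When positives are rare, their fraction is roughly the detectable activation rate divided by the sum of the GFP loss rate and the excess rate at which activated cells leave the compartment. Faint chronic activity and faster differentiation could therefore produce fewer green HSCs despite stronger signaling.

The primary outcome will accordingly be endogenous activity in fresh littermate marrow: phospho-p65 (Ser536) in lineage-negative Sca-1+ c-Kit+ cells, with Il6 mRNA and surface IL-6R and TLR4 in HSCs. We will infer reduced signaling only if these decrease.

Image scores will be interpreted after three checks. We will score multipotent progenitors to see whether any shortfall is specific to HSCs, compare GFP after eight hours with and without LPS plus Pam3CSK4, and replate colonies from sorted GFP+ and GFP− HSCs.

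Raised endogenous activity, retained induction and a greater replating disadvantage in aged GFP+ cells will be reported as consistent with exit. Evidence for that mechanism is indirect, and confirmation would require fate tracing.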